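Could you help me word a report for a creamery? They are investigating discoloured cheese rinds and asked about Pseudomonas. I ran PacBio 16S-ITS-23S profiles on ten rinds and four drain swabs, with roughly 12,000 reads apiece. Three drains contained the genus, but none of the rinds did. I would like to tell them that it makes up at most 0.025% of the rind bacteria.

Hold that number back. This sequencing can detect a genus in drains yet miss it on rinds where it exceeds a tenth of the bacteria, even with plentiful reads.

Run Pseudomonas and total bacterial qPCR on your rind extracts, alongside positive controls and extraction blanks. Signal clearly above the blanks overturns the zero. Otherwise, quote the validated qPCR limit relative to total 16S copies. Meanwhile, tell the creamery "not detected, but could still be abundant". Some workflows may escape this problem, so check yours with a known mixture of rind isolates.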